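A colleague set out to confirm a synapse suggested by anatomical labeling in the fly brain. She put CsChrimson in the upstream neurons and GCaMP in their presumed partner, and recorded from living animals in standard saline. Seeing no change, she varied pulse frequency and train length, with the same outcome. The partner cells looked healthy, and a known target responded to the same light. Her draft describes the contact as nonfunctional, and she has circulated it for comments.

That conclusion is premature. Inhibition can silence one healthy target while another responds, whichever pulse pattern is used. She should incubate the brain for 15 minutes with 150-300 µM picrotoxin and 50 µM CGP54626 to block inhibitory receptors, then stimulate again in the drugs while imaging dendrites at the contact. Because this releases spontaneous activity, flies without retinal need the same treatment. Light-locked responses missing from those controls would support a suppressed pathway, though not necessarily a direct one. Her draft should show both conditions and call any remaining silence inconclusive.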